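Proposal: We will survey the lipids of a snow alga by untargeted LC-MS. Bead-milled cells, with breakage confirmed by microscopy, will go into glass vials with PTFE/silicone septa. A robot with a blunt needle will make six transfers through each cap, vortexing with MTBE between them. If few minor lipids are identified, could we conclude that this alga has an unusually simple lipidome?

Review: Tough cell walls are the obvious objection, but the microscopy answers it. I am more concerned that a layered part is repeatedly stabbed and then bathed in solvent. An inert coating protects only while it is whole, and afterwards the liquid extracts whatever lies behind it.

Here the needle will fracture the PTFE, and MTBE will draw polysiloxanes from the silicone. These can suppress ionization and take fragmentation scans from weak lipids, so the alga could look simpler than it is. How many identifications would be lost is unknown.

I would not accept the inference with these caps. Please substitute plain PTFE discs with no backing, which can lower polysiloxane peaks a hundredfold or more. Replace the blunt needle too, since it can punch fragments from the discs, and use a conical one with a side port. The discs do not reseal, but they work if waiting vials are held near 4°C and processed promptly. Before committing algal material, take blanks with each closure through all six transfers and the vortexing, and compare the peaks spaced 74.019 Da apart.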